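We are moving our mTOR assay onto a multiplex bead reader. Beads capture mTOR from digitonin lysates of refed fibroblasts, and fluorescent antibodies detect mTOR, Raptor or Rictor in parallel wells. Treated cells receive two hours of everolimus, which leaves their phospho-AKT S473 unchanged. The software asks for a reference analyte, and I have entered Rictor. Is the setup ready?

Bead fluorescence arises from partners that stay attached through lysis and washing, which phospho-AKT cannot predict. Two hours of everolimus can lower both Rictor and Raptor recovery with S473 intact, so your reference could cancel a real Raptor loss. Change it to captured mTOR. For each partner, divide the drug partner-to-mTOR ratio by the vehicle ratio, and expect both results below one. Evidence across cell lines is thin, so confirm yours with a pull-down and denaturing blot, which also helps exclude masked epitopes on the beads.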